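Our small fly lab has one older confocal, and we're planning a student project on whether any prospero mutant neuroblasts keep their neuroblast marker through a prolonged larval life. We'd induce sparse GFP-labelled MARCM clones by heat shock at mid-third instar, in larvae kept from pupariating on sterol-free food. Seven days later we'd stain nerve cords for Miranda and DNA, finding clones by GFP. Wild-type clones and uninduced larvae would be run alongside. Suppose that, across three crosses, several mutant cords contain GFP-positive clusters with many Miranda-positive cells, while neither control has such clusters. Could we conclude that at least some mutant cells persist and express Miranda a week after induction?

We are claiming only that some mutant cells are present and Miranda-positive at day seven, so lost larvae, eliminated clones and slow growth on sterol-free food matter little. They could hide persistence, but here we have a positive result to explain.

First we need GFP to identify mutant cells. MARCM does this because recombination removes GAL80 while making the mutant arm homozygous, and neither diet nor a longer larval life changes that linkage. The extra days do allow more time for spontaneous recombination or failing repression. But the uninduced larvae have aged on the same food, the wild-type clones have also had the heat shock, and neither shows these clusters. Recurrence across three crosses makes a rare genetic accident a poor explanation too.

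Next we need the Miranda signal to belong to the labelled cells. An older confocal could leak GFP into the Miranda channel, but that should also light up wild-type clones. Limited axial resolution could lend a clone the signal of a neighbouring normal neuroblast, which might account for a cell or two. It would hardly account for many, since these cells are several micrometres across and ordinary optical sections with a DNA stain resolve them. If the diet itself caused widespread Miranda retention, we would again expect similar clusters in wild-type clones.

Finally, we cannot tell whether these cells are original neuroblasts or descendants that failed to differentiate, whether they expressed Miranda continuously, or whether they still divide. Our statement requires none of those things, since descendants of a homozygous mutant cell are mutant too.

The risk of a false positive is therefore small, and we can run the project as planned. That result would let us conclude that, in these developmentally delayed larvae, at least some prospero mutant cells persist and express Miranda a week after induction.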